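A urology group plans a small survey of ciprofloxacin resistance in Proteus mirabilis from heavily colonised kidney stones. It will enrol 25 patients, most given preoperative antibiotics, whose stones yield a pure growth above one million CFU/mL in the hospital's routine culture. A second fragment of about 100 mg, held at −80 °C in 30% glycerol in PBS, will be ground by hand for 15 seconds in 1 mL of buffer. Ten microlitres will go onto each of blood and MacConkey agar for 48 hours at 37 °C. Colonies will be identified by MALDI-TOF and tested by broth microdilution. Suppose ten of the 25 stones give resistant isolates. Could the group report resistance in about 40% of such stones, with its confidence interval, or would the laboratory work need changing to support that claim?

I'll start in the patient, where preoperative antibiotics could kill susceptible organisms and enrich resistant ones. That matters for extrapolating to untreated patients or all stones, but these stones qualify by growing heavily after any treatment. The selection is part of the population being described.

Next the second fragment is frozen and ground. Could it yield so little that resistant strains are missed? Glycerol at −80 °C preserves Proteus well, although brief grinding will leave some cells trapped, and colonisation can be patchy. If the suspension is comparable to the routine one, 10 µL carries over 10,000 CFU. Even a hundredfold loss leaves about 100 colonies, and I see no reason for freezing or grinding to sort cells by ciprofloxacin susceptibility.

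Antibiotic could travel with the stone and suppress susceptible cells on the plate. But the fragment is diluted roughly tenfold, the small inoculum loses drug by diffusion into the agar, and the companion fragment grew heavily despite the same exposure. That is unlikely to create false resistance.

On blood agar Proteus will probably swarm, but the original growth was pure and MacConkey normally gives discrete colonies. MALDI-TOF confirms the species, and broth microdilution is the reference susceptibility method. Picking colonies could miss a rare resistant subpopulation, but that is true of conventional resistance testing generally and doesn't undermine this claim.

That leaves sampling error. Ten of 25, with one stone per patient, gives a Wilson 95% interval of about 23% to 59%, which is much wider than any laboratory bias I have reason to expect.

I'm confident the laboratory work can stay as it is. The group can report ciprofloxacin resistance in 40% (95% CI 23% to 59%) of stones heavily colonised with P. mirabilis from these mostly pretreated patients.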